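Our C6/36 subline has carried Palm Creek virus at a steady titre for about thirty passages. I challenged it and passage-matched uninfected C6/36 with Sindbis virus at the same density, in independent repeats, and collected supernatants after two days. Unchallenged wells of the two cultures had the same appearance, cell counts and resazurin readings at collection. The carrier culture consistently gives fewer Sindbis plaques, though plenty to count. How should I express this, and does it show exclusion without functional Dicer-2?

**Accepted answer:** The ordinary titre comparison works here, and your reading is reasonable.

The time to hesitate is when a first virus injures cells that lack RNA interference, as can happen during acute infection of C6/36. Failing cells make little challenge virus, even if they were plated at the right density, and this looks like exclusion. Your carriers, however, matched uninfected cells in appearance, number and metabolism at collection. There is no loss of viability to account for the missing virus, so proceed as usual.

1. Convert each plaque count to a titre by dividing it by the volume plated in millilitres and by the dilution, expressed as a fraction. Use wells with clearly separated plaques.
2. Average technical replicates within each repeat, since wells from the same preparation are not independent observations.
3. For every repeat, calculate log10(titre from previously uninfected cells / titre from carrier cells). A value of 1 means a tenfold reduction, and 0 means no change.
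4. Take the mean of these values. Its 95% confidence interval is the mean ± t × s / √n, where s is their standard deviation, n is the number of repeats, and t is the two-sided critical value for n − 1 degrees of freedom.
5. Raise 10 to the power of the mean and of each interval limit if you prefer to give fold reductions.
6. Plot the individual repeats, state the detection limit, and include the counts and resazurin readings you already have.

If the interval lies above zero, report that the persistently infected culture partly excludes Sindbis virus despite lacking functional Dicer-2. Keep the claim to this virus pair and time point. Whether RNA interference adds further suppression in cells that possess it is a separate question, and you do not need to answer it to report this result.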